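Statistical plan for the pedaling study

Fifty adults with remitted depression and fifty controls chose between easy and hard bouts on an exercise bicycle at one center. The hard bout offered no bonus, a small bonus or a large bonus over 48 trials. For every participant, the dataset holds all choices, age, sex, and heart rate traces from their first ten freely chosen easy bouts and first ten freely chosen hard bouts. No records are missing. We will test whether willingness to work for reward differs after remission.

We considered whether a single pooled model would be adequate. It can fail when a subgroup selects hard on all trials, particularly if that subgroup is concentrated among patients, where it can be about threefold more common. Patients may then appear unusually willing to work for little, while a deficit among the others at large rewards is obscured. That situation requires counts by group and results with and without the subgroup. Reports of the imbalance conflict, so it should be checked in each dataset.

Here, every participant supplied at least ten freely chosen bouts of each kind, as the analyst can confirm from the choice file. No one used only one option, and a second fit excluding such people would be identical to the first.

We will therefore run one mixed logistic regression on all 100 participants. Predictors will be group, bonus, group by bonus, age and sex, with random intercepts and bonus slopes for participants. We will present group differences with 95% confidence intervals at each bonus and for the change from no bonus to the largest.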